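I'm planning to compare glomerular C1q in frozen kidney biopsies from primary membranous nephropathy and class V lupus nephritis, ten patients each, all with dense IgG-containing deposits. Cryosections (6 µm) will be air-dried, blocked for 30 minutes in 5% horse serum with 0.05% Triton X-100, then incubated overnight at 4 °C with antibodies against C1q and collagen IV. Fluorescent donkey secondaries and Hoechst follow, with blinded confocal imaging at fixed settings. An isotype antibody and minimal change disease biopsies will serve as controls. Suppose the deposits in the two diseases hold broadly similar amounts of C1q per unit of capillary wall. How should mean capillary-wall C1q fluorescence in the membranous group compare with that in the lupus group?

The membranous group will probably look substantially dimmer, with many biopsies weak or negative, while the lupus group shows clear granular capillary-wall C1q. I would expect this even if the deposits hold similar amounts.

Fluorescence reports the C1q that your antibody can reach. C1q binds the Fc regions of clustered IgG, and in a compact deposit it can be covered by further IgG and by covalently attached C4 and C3 fragments. Your protocol does little to uncover it. Air-drying and 0.05% Triton will not take immune complexes apart, and an overnight incubation helps with slow diffusion much more than with buried epitopes.

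Masking would matter little if it affected both groups equally, but the deposits differ. Primary membranous deposits are usually dominated by IgG4, which binds C1q poorly and can crowd around the minority of IgG that does bind it. Lupus deposits are rich in IgG1 and IgG3. On routine untreated frozen sections, C1q typically stains well in lupus and is faint or absent in primary membranous disease. If the amounts really are similar, that contrast implies a difference in accessibility, and your similar preparation should reproduce it.

Your controls would not reveal this. The isotype antibody and minimal change biopsies establish background, while collagen IV outlines the wall without testing access to the inside of a deposit.

Before running all twenty biopsies, stain adjacent sections from a few in each group with and without unmasking, for example brief fixation followed by titrated trypsin digestion. Treat the controls identically, and check that lupus staining survives digestion. A selective rise in membranous signal would support masking, and mass spectrometry of microdissected glomeruli could compare abundance independently of antibody access.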